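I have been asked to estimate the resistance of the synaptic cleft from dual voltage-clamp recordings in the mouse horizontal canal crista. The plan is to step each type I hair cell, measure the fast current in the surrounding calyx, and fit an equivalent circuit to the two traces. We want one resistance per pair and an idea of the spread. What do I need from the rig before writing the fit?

These traces arise when the amplifier drives a pipette to a command voltage, which it does whether or not a cell is sealed on. An open tip passes up to tens of nanoamperes, and in young mouse crista the calyx can then still show fast and slow currents much like nonquantal transmission. My circuit might fit them nicely and return a meaningless resistance.

So I need raw presynaptic records from both ends of every protocol, with no leak subtraction or whole-cell cancellation. Steps of ±10 mV from −100 mV must show membrane capacity transients and a seal over 100 MΩ. A family from −130 to 0 mV must show voltage-gated currents bending the current–voltage curve. About −10 nA at −100 mV, with no transients and a straight line through zero, means the seal is gone.

With both cells held at −100 mV, I will also treat symmetric calyx jumps at onset and offset as a warning. My script will read the hair cell checks first and fit only the sweeps that pass.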